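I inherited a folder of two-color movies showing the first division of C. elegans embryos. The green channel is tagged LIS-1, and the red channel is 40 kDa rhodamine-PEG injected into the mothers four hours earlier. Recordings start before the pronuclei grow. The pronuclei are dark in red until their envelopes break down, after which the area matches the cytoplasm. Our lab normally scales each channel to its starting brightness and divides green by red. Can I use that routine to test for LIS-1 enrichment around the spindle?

**Best answer:** Movies like these arise because the envelope holds large molecules out until mitosis, then lets them diffuse into the spindle region. Your green signal combines that influx with any additional accumulation. The red signal is meant to represent influx alone.

That assumption fails with dextran, which becomes concentrated in this region across a range of sizes and drags the quotient down. Your embryos received PEG, however, and it rises only to the cytoplasmic level. The usual routine is appropriate.

Line the movies up by red entry and remove the background. For each color, measure the spindle mean without the centrosomes, then divide by the whole-embryo mean from before pronuclear growth. Call this N(t). From the point where red becomes steady, take E(t) = N_green(t)/N_red(t). Look especially at two to four minutes after breakdown, when dynein regulators tend to peak.

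Plot the N curves as well, so readers can see how small the correction is. Values of E reproducibly above one mean LIS-1 is enriched, though they leave the mechanism open.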